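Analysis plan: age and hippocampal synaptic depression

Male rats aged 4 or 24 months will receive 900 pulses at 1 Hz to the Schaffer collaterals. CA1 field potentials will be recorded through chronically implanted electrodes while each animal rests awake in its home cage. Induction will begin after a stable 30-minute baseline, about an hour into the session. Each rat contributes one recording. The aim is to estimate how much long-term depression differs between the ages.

Age comparisons can be distorted in acute slices, where 1 Hz depression takes hours after dissection to develop fully and older tissue catches up later. These recordings come from intact animals, so there is no recovery from slicing and no reason to impose a five-hour wait. We will proceed on the ordinary schedule. For each rat, percentage depression will be 100 × (1 − slope 30–40 minutes after induction / baseline slope). We will compare ages using Welch's t-test, with the rat as the unit, and report the mean difference and its 95% confidence interval.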